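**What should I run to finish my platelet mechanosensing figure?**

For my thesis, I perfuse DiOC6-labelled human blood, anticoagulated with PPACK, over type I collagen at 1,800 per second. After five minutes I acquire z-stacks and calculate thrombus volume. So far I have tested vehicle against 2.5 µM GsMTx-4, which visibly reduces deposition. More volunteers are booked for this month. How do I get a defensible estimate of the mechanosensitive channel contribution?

**Best answer**

Block P2X1 with 1 µM NF449, and measure how much further GsMTx-4 reduces volume on that background. At your dose, GsMTx-4 inhibits calcium signals through this ATP-gated channel by approximately 40%. Blood ectonucleotidases keep P2X1 responsive, so your present design can mistake some of its contribution for mechanosensing.

1. Validate the block in washed, Fura-2-loaded platelets with extracellular calcium. Include apyrase at 0.32 U/mL so that P2X1 does not desensitise. The signal evoked by 10 µM α,β-methylene ATP should vanish with 1 µM NF449. Check your working concentration of GsMTx-4 here too.
2. Make four aliquots per volunteer with identical solvent content. C receives vehicle, G receives 2.5 µM GsMTx-4, N receives 1 µM NF449, and NG receives both. Half a minute of GsMTx-4 pretreatment is sufficient.
3. Perfuse and image as before. A smaller volume in NG than in N demonstrates an action outside P2X1.
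4. Compute 100 × (1 − NG/N) for each volunteer to get inhibition under P2X1 blockade. Then compute 100 × (N − NG)/C to show the same reduction relative to untreated thrombi. Name the denominator whenever you quote either value.
5. Inspect N against C. Expect NF449 to remove something like a third of the volume, though the evidence for that size is thin and your own pairs are the better guide. If it removes nothing, investigate receptor desensitisation or an inactive antagonist.
6. Test shear dependence using stirred platelet suspensions, where GsMTx-4 should leave aggregation to collagen intact.

Your new values may be lower than the original estimate, but the difference is not a clean measure of the side effect. The pathways can overlap, and there is less thrombus available to inhibit after NF449.

Label the figure "P2X1-independent, GsMTx-4-sensitive component". You can discuss Piezo1 as the likeliest channel, but establishing its role takes genetic work.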